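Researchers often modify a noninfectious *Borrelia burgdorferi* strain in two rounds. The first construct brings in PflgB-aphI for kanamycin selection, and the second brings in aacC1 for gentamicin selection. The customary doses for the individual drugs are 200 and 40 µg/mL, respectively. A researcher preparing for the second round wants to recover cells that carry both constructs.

**Why might the customary doses fail together?**

PflgB-aphI can raise gentamicin's minimum inhibitory concentration about fourfold, to roughly 80 µg/mL, letting untransformed parents grow at 40.

**What should the medium contain?**

It should contain at least 80 µg/mL gentamicin, with kanamycin unchanged at 200 µg/mL.

**What must be checked beforehand?**

Evidence across strains is lacking, so test twofold gentamicin dilutions on the actual marked parent, alongside unmarked and aacC1 controls. Choose a dose that stops the parent and lies well below the concentration that inhibits the aacC1 control.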